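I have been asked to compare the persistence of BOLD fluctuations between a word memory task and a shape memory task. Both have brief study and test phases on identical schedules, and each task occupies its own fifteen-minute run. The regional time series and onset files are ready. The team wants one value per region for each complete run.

Those brief phases make me pause. If I had to extract and join them, the exponent would probably climb toward that of segmented rest, and I would need a similarly cut reference. But the question concerns complete runs, so nothing gets joined.

Standard detrended fluctuation analysis will do. I will cumulatively sum each demeaned, intact series, remove quadratic trends window by window, and fit log root-mean-square residual against log window size. Using a straight range shared by both tasks, I can compare their slopes directly in each region.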